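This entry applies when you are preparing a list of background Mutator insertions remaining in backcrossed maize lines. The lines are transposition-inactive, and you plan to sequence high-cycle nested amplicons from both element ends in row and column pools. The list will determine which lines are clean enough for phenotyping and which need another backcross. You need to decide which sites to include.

Every insertion offers two flanks for amplification, but the reads come back very unevenly. Around a quarter of sites show a single flank, and totals differ several hundredfold between insertions. I suspect that small sequence-dependent differences in efficiency build up over the cycles. Filtering for both junctions or heterozygote-like depth can thus make a line look cleaner than it is. Counts for one insertion detected in both pools usually fall within twofold.

Supply rows and columns from opposite leaves, which should help separate out somatic events. Subtract eight from reverse-read starts for the nine-base duplication, combine the ends, and normalize by pool totals. List every site found in exactly one row and one column, however faint or lopsided. Related lines will often share insertions, so genotype the candidates when several rows and columns are positive. A real insertion could also drop out of a pool, so directly test any site whose absence matters.

Assay about 20 one-ended or weak calls and 20 strong, two-ended calls by locus-specific PCR, in several siblings each. If they confirm similarly, count both classes when choosing lines to backcross again. Otherwise, count weak or one-ended sites only after confirmation.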